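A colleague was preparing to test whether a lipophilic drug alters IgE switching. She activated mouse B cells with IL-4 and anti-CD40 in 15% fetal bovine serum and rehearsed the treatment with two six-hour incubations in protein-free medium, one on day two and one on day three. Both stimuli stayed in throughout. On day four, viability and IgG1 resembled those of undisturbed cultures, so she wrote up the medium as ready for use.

The rehearsal needed an IgE stain. Removing serum also removes glucocorticoids, which act directly on B cells to favor IgE. Two incubations of this length lower IgE while barely touching IgG1, so her observations cannot distinguish a suitable medium from a deficient one.

She should add dexamethasone or corticosterone during both incubations, beginning at 100 ng/mL. Either restores IgE switching and leaves the medium free of protein.

To settle the dose, she needs cells from the same mouse kept in serum, pulsed without supplement, and pulsed with a range of steroid concentrations. The serum control must undergo the same washes and receive the same solvent. At 96 hours, she should remove bound IgE with one minute of 0.1% trypsin, quench in cold serum, fix, and stain both isotypes intracellularly.

The right dose closes the IgE gap, making (supplemented − unsupplemented) / (serum control − unsupplemented) approximately one. That concentration then belongs in both drug and vehicle wells. Approval of the medium should wait until she has this measurement.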